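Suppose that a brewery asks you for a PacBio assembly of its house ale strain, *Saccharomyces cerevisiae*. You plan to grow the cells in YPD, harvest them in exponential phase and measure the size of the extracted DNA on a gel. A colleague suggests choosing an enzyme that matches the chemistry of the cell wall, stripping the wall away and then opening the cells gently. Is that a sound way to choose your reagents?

Yes, and it is worth remembering where that reasoning would let you down. *Corynebacterium glutamicum* has no yeast β-1,3-glucan, so wall chemistry would tell you to leave Zymolyase on the shelf. Yet with isolate BRC-JBEI 1.1.2, Zymolyase in a warm buffer of SDS, Triton X-100, Tween-80 and DTT yields DNA good enough for a single-scaffold PacBio assembly. How much the enzyme contributes there is unsettled, but rejecting the recipe would cost you a working option.

Now look at the organism in front of you. It is a budding yeast, and β-1,3-glucan is a main structural component of its wall. The enzyme's advertised substrate is present, so you have no reason to borrow a bacterial recipe.

Wash the cells and suspend them in buffered 1 M sorbitol with EDTA and a reducing agent. Digest with Zymolyase at 30°C until a sample diluted in water shows the cells bursting. Collect the spheroplasts gently, lyse them with SDS and purify the DNA using wide-bore tips. For this brewery, follow your colleague's advice and use the standard spheroplast preparation.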